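Dear colleague,

A hurried reader of a blot from infected macrophage-like cells might call everything near 30 kDa activated gasdermin D, a cell-death protein. Yet two fragments can lie there, and only one matches the pore-forming form, so measuring both exaggerates activation.

Similarly, a capillary method that separates free mRNA from lipid nanoparticles fails with plasmid DNA, which travels with the particles. Integrating that peak overstates free DNA. In both cases, one position holds two things, and one receives all the credit.

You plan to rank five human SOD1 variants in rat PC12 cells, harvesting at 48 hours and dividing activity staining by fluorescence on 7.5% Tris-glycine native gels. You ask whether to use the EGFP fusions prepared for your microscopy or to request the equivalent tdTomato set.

Your stain, like that antibody or DNA detector, responds to more than your target, since the cells make their own SOD1. Any rat activity beside the fusion would flatter your weakest variants most.

In mouse NSC-34 cells on this gel, SOD1-EGFP runs too close to the host enzyme for accurate densitometry, while SOD1-tdTomato separates. For rat cells I can only suspect the same.

So request tdTomato, and keep EGFP for microscopy and denaturing blots. First run untransfected cells and an inactive G85R fusion beside wild type. Scan fluorescence, stain the same gel and align the images. Neither control should clear at the fusion positions. If either does, alter the gel percentage or run length before ranking anything.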